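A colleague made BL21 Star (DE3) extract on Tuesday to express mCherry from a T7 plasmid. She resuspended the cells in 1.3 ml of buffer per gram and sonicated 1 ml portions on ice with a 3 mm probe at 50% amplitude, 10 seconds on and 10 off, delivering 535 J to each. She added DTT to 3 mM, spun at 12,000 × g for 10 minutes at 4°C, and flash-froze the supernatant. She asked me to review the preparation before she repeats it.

Her procedure is sound. Freezing straight after clarification costs yield when this strain has received about twice its optimal sonication energy, around 1,070 J/ml with these settings. Such extract regains activity from run-off, an hour at 37°C followed by another spin, even for T7 expression. Her portions, however, received 535 J in 1 ml, which is essentially the optimum of 540 J/ml. At that dose, BL21 Star extract works well without the incubation. She should use her aliquots as planned and make the next batch the same way.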